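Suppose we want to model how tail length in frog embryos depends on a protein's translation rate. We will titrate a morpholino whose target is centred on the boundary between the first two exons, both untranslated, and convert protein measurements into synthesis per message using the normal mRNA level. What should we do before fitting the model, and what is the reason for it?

Protein synthesis equals functional message multiplied by translation per message, so your conversion requires unchanged message. But junction targets can cause intron retention with roughly 12 consecutive bases paired, on narrow Xenopus evidence. Obstruction by pairing beside the splice site is only a possible explanation. Targets inside internal exons can likewise cause skipping.

Therefore, map the target genomically and test for both by RT-PCR at each dose, using DNase, reactions without reverse transcriptase and control-injected siblings. Quantify normal message against a reference transcript. If it falls or abnormal products rise, drop the conversion.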